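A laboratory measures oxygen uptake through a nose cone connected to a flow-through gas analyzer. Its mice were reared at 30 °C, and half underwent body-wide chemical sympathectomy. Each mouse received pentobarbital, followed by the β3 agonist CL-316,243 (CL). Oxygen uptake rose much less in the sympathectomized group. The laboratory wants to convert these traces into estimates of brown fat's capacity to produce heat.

Fat can consume only the oxygen that the heart and lungs deliver. As a rough model:

`CL response ≈ min(stimulated tissue demand, spare oxygen delivery)`

The response therefore reflects fat capacity only while delivery exceeds demand. CL raises demand without needing nerves, but pentobarbital lowers delivery, and sympathectomized mice probably cannot compensate. Identical fat can then yield very different traces, even after saline subtraction. This mechanism has not been tested directly, but it suggests three steps.

1. To preserve delivery, replace the nose cone and anesthetic with awake recording in individual metabolic cages at 33 °C.
2. Because awake mice react to handling, acclimate them for about 90 minutes, inject saline, and wait a fixed settling interval. Give CL at 1 mg/kg subcutaneously. Subtract settled baseline from mean energy expenditure over roughly 40–180 minutes, and compare groups within sex, adjusting for mass and checking activity.
3. To remove circulation from the equation, measure CL-stimulated respiration in collagenase-digested brown fat.

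If respiration, depot mass, UCP1, and respiratory chain proteins are normal, any remaining deficit points outside brown fat.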